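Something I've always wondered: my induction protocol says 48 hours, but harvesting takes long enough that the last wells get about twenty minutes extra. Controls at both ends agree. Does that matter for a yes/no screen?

No, that doesn't matter for a yes/no screen. Twenty minutes is about 0.7% of a 48-hour exposure, and by then induction is usually changing slowly, so any difference will be much smaller than ordinary variation between wells. Your controls agreeing at both ends is good evidence that the harvest isn't introducing drift.

Carry on as you are, keeping vehicle and positive controls at both ends. If it's convenient, harvest in the order you dosed, which cancels some of the difference for free. Retest any compound that lands close to your cutoff, as you would in any screen, but there is no need to stagger dosing or correct the results. You can report the exposure as 48 hours.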